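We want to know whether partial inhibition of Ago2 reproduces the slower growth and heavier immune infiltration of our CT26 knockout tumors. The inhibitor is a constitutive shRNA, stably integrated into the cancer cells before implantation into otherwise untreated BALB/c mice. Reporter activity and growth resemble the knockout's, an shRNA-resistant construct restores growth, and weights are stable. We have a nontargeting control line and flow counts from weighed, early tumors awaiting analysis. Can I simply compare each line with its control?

Yes, the ordinary comparison is appropriate. Extra caution is needed when a systemic drug replaces a cancer-cell knockout, because the drug also reaches leukocytes and their precursors. Acriflavine, for instance, can lower infiltration and work without T and B cells, while Ago2 deletion raises infiltration and relies on them. Evidence for that is limited and mixed, so check it directly if you ever move to dosing animals.

Your inhibitor is encoded within the implanted cells, and the mice receive no drug. Both interventions are therefore confined to the same compartment, and you can analyze them as usual.

1. Confirm that Ago2 remains reduced in cancer cells from harvested tumors, since cells with weak knockdown can take over during growth.
2. Apply the same gates for live, single, CD45+ cells to all samples. Correct for the fraction of each digest counted, and divide by tissue mass to obtain cells per milligram. Do the same for the subsets.
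3. Compare knockdown with the nontargeting line and knockout with its wild-type control. Treat each mouse as one observation, analyze log counts, and report fold changes with confidence intervals.
4. Summarize growth as mean volume in the modified line divided by mean volume in its control, using a common day. Show tumor masses beside the counts so that readers can judge any size differences.
5. Include the resistant-construct tumors if you collected them. A return of infiltration toward baseline argues against an unintended target of the hairpin.
6. If knockdown raises infiltration and rescue reverses it, conclude that partial loss of Ago2 in cancer cells reproduces that feature of deletion. A smaller increase would be unsurprising with residual protein.

You do not need a blood and spleen toxicity survey to interpret this comparison. Immunodeficient hosts would become relevant if you also wanted to claim that the slower growth requires adaptive immunity, but your present question can be answered with the samples you have.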